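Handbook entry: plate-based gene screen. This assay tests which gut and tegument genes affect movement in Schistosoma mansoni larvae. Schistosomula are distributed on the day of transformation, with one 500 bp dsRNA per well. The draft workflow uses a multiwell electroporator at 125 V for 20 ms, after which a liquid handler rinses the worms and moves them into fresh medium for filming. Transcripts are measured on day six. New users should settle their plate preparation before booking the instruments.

1. Omit the pulse and rinse. Together they yield at most about 15% gut knockdown and roughly 50% tegument knockdown, because silencing mainly requires continued exposure, probably through feeding.
2. Hold about 400 worms per well for six days in 1 ml of Basch Medium 169 with 5% serum and 30 µg dsRNA. This alone should exceed 75% in both tissues.
3. Before screening, compare soaked wells with pulsed, rinsed wells by qPCR, each against irrelevant dsRNA. These expectations rest on one laboratory's work, and findings elsewhere are mixed.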